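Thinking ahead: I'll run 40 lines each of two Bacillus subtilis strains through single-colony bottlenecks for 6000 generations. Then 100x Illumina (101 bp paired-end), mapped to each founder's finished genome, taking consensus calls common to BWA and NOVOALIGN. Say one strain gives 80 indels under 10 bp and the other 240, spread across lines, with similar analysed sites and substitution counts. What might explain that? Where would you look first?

Each strain contributes 240,000 line-generations, so I get about 0.00033 versus 0.001 indels per genome per generation. Could calling errors supply the extra 160? I wouldn't assume they cancel, since each strain has its own reference and repeats, and both aligners see the same reads. But consensus calls at 100x in haploid clones are very reliable, and 101 bp reads span most short indels with ample flanking sequence. A founder reference error would recur in nearly every line. I would need about four distinct false calls per line in just one strain, which seems implausible.

I also wonder whether one strain really underwent more divisions between bottlenecks. That would require a threefold difference and should raise substitutions too, so I can set it aside. Similar substitution counts likewise argue against a general loss of mismatch repair.

I would read this as a real, roughly threefold difference in indel rate, most likely involving replication slippage. I'd look first at whether the excess consists of single-base changes in homopolymers or unit changes in short tandem repeats, then compare those tracts between founders. Slippage rises steeply with tract length, so similar numbers of analysed sites can conceal different mutational targets. If the excess sits in longer or strain-specific tracts, sequence composition explains it. If identical tracts mutate faster, or the excess lies outside repeats, I'd compare the founders' polymerase, proofreading and repair genes and test candidates by swapping alleles.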